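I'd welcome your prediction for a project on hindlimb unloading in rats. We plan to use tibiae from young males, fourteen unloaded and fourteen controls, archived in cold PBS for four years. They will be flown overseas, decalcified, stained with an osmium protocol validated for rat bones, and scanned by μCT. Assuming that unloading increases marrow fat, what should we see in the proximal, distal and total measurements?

Reply: Your measurement depends on a natural casing keeping its contents through long storage and transport. Where a casing gives way, the specimen appears to have had less all along, and real differences can disappear with the missing material.

Mouse tibiae kept for years and flown can rupture through the proximal cortex. Marrow escapes, and proximal and total fat drop enough to hide strong effects, while distal fat doesn't detectably change. Whether the storage or the flight is to blame remains unresolved. Rat cortex is thicker and may hold, so for your bones this is only a suspicion. If it holds, you should see your increase. If it doesn't, I would expect scattered low proximal and total values, which might persuade you that unloading does nothing.

Good distal staining won't tell you which outcome you have, but the cross-sections should. Have someone blind to treatment examine them before contouring, searching for a split wall with missing or extruded marrow. Cover the whole shaft, as rats may fail elsewhere. Within each treatment, compare ruptured and intact bones by region, which should show whether the distal end is spared in rats too. Base proximal and total results on intact bones, and report them as lower bounds for any group that has none.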